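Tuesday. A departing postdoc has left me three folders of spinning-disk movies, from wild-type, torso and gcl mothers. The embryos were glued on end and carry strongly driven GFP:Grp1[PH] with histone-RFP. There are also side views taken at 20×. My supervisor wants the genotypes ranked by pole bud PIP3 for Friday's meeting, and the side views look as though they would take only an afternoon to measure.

That afternoon's ranking could wrongly put torso above wild type. Removing the receptor can leave this probe in an even broader polar zone, conceivably attached to other lipids. I'll spend my time on the end-on movies.

My first job is to find cycle 10 metaphase in each red channel and extract the 300 seconds leading up to it. Then I'll mask buds and nuclei in 3D. For every bud I want average rim intensity over average cytoplasmic intensity, using unprocessed values and rim pixels above 105% of the cytoplasm around the nucleus. Buds get pooled into one trace per embryo.

I'm writing down my test before looking: torso against wild type, Mann–Whitney, at metaphase. Normal buds already destroy Torso through GCL, so there is little to lose, and overlap two and a half minutes earlier wouldn't surprise me. The gcl traces should already be high by then, which gives me a positive control.

On Friday I'll show full curves, since the expected timing has slim support, and call the ratios relative.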